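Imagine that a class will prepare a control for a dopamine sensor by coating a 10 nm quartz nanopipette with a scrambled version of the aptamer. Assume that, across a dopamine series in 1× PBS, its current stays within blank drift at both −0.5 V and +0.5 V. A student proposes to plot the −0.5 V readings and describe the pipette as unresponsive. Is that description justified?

**When would a flat negative-bias plot mislead?**

It misleads with genuine dopamine or serotonin aptamers in tips this size. They respond on the low-current, positive-bias branch, where dopamine decreases the current and equally charged serotonin increases it.

**Could this pipette be hiding such a response?**

No. It carries the scrambled sequence, and its current at +0.5 V stays within drift too.

**What should the student report?**

She should give the change divided by the blank current at both voltages, show the drift alongside, and call the control unresponsive as planned.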